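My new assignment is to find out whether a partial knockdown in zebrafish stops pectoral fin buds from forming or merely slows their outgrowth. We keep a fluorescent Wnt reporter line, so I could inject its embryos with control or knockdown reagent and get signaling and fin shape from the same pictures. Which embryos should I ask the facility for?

I want clutches containing both carriers and noncarriers. In fly eye discs, a dpp-lacZ reporter that controls tolerate worsens partial Cdc16 knockdown from poor furrow progression to no furrow. That may not extend to fish, but healthy reporter controls wouldn't tell me.

I'll knock down both kinds of sibling at one temperature, keeping the defect mild enough to worsen, and score fins in brightfield. If the groups consistently differ, the reporter or something inherited alongside it modifies the phenotype. I'll settle formation versus outgrowth from the noncarriers.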